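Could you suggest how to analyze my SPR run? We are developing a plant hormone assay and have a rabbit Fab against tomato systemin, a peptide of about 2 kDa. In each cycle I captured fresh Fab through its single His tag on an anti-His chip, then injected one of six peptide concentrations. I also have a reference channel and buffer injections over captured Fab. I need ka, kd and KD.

Subtract the reference and blanks, then inspect the curves before fitting. Look for sagging association or tails below baseline that worsen with concentration. If neither appears, fit a global 1:1 model.

If either appears, rule out systemin binding to the reference. The next suspect is Fab release triggered by antigen binding, which your peptide-free blanks cannot correct. Losing 1% of a 50 kDa Fab erases about a quarter of your maximum signal, so a global fit would tend to inflate kd and distort ka. Fit the phases separately instead.

1. Cut each association before its downturn and fit R = Req × (1 − exp(−kobs × t)).
2. Plot kobs against molar concentration. The slope is ka.
3. Fit dissociation, timed from the end of injection, to R = A × exp(−kd × t) + offset, allowing negative offsets.
4. Calculate KD = kd/ka.

The mechanism is unproven and this workaround lacks independent validation, so shift the windows and drop the top concentration. If your estimates move, repeat with biotin capture.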